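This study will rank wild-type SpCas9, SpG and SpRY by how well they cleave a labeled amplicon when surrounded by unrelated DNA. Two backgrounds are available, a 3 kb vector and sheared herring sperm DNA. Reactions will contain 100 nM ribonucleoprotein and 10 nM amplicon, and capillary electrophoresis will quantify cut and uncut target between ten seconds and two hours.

Each background will be titrated and analyzed separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, because sheared genomic DNA can inhibit far more than plasmid of equal mass. Amplitude and rate will both be primary outcomes, since wild-type can lose most of its product with little additional slowing. We will fit the unscaled cleaved fraction to Y = A(1 − exp(−kt)), leaving A free and adding a second phase where resolved. Ranking will use doses at which all three enzymes yield measurable product. Flat curves will be reported as detection limits.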